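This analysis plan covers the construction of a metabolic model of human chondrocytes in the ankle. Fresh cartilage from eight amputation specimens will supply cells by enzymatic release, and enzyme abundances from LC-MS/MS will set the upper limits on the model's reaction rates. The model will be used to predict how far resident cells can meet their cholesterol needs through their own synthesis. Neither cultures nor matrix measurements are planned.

The prediction depends most on stopping cellular activity before isolation. During overnight digestion, living chondrocytes raise several cholesterol synthesis enzymes severalfold, which would inflate the modeled capacity. A shortened digest with translation blocked would still permit signaling and the loss of short-lived proteins. We will therefore prepare samples as follows.

1. About 1.5 g of freshly dissected fragments will be fixed in 0.1% paraformaldehyde for 2 hours at 4°C and washed in PBS. This dose permits cell release, whereas 4% may hinder digestion and extraction.
2. Tissue will receive 0.1% pronase for 1 hour, followed by 0.1% type I collagenase overnight with agitation. Both incubations will run at 37°C in high-glucose DMEM containing 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin.
3. Cells will be passed through a 100 µm strainer, pelleted at 300 × g for 5 minutes, washed thoroughly in PBS, snap-frozen and stored at −80°C.
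4. Pellets will be lysed in 5% SDS and 50 mM triethylammonium bicarbonate with protease inhibitors and nuclease. After reduction, alkylation and acidification, proteins will be digested on S-Trap columns with trypsin (1:10 by weight) for 2 hours at 47°C.
5. Data-independent acquisition should quantify approximately 7,000 proteins.

Before modeling, tissue from several donors will be halved and fixed either before or after digestion. Paired tests on log2 intensities will require a 1.5-fold change and Benjamini-Hochberg adjusted P below 0.05. Early fixation should preserve BNIP3 and CDKN1C while keeping HMOX1, NOS2 and MMP3 much lower. Failure will prompt quicker fixation and smaller fragments. Transcripts will not replace this check, as they occasionally move the opposite way.

Only samples fixed before digestion will constrain the model. Because they have not been benchmarked against an undigested proteome, the limits will be treated as approximate, especially for surface transporters exposed to proteases.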